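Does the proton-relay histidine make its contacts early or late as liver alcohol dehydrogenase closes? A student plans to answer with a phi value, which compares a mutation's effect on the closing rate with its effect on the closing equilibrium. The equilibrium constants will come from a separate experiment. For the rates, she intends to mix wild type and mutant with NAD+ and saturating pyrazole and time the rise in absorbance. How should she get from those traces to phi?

Phi equals ln(kc,mut/kc,wt)/ln(Kmut/Kwt), so it requires the closing constant kc. Consider a simplified irreversible sequence of closure, binding of trap T, and a finishing step kx. The mean times add:

1/kapp = 1/kc + 1/(kon[T]) + 1/kx.

Saturation removes only the middle term:

1/klim = 1/kc + 1/kx.

Lowering kx therefore looks just like lowering kc. In horse liver H51Q with NAD+, a ligand-specific step makes pyrazole's limit about 30-fold lower than trifluoroethanol's. For another relay mutant, a slow single-trap rate should be treated as unassigned.

Changing the trap's chemistry separates the terms, because kx can change while kc cannot. A defect that largely disappears with a faster trap does not belong in phi's numerator.

She should vary NAD+ against both pyrazole (2–20 mM, 293 nm) and trifluoroethanol (4–30 mM, protein fluorescence) for each protein, globally fit both step orders, and reject models needing very different pre-trapping constants across traps. She should then calculate phi, reported as model-dependent, using kc from the global fit of the fast trap's fluorescence.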